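About two dozen amino acids can spoil a validation. Leave that much native protein attached to a fluorescent reporter, and an antibody against the native protein may grab the reporter too. Every green cell stains, whether or not it ought to be green. When one fault can generate both signals, their agreement tells you very little.

Keep that in mind for this problem.

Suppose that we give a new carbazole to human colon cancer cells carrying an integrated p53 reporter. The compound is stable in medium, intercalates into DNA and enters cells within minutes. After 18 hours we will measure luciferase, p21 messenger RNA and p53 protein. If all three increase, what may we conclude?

Ask yourselves whether one event could produce both the result and its confirmation. Luciferase is our green cell, and qPCR is our antibody. What links them is chromatin: loosen it, and both promoters can probably fire unassisted. We would then overestimate p53's role. The protein blot won't rescue us, because p53 can accumulate without driving the response.

Notice where the comparison stops. A different antibody can fix the staining, but different primers won't fix this, because the transcripts really are there. We have to remove the supposed cause.

Intercalators that destabilize nucleosomes, even familiar doxorubicin, can turn on this reporter without p53, and at least one turns on endogenous targets too. So we may conclude only that the signals rose. Labs disagree about this effect, and you should check for yourselves. Repeat the experiment in matched p53-knockout cells, with bleomycin as a control that breaks DNA and leaves histones alone. Its response should vanish. Call the carbazole's response p53-dependent only if that vanishes too.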